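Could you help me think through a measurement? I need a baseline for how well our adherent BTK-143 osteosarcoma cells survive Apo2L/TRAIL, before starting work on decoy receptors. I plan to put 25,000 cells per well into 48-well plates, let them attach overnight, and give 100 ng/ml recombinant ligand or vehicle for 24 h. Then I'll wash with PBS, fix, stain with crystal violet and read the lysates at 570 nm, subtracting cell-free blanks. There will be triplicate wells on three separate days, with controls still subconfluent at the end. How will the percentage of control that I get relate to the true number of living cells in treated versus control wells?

My first question is whether dead cells could hold dye, since crystal violet stains anything left attached. TRAIL kills by apoptosis, though, so affected cells round up and detach, mostly well within 24 hours, and the PBS wash removes them before fixation. To turn a true 20% survival into 40%, I would need corpses carrying as much stain as all the survivors. A few shrunken stragglers should add only a few points, as a rough estimate.

Could the handling remove living cells instead? Calcium-free PBS loosens attachment, but a brief, gentle wash should cost little, and controls share most of that loss. The vehicle is matched, fixative secures whatever remains, and blanks account for dye held by plastic and serum protein. With subconfluent controls and fully dissolved dye read within the instrument's linear range, I expect absorbance to scale with cell number.

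So I would expect your percentage of control to track the true ratio of living cells closely, with the largest relative error if almost everything dies. I would run it as planned. Because controls keep dividing, the figure describes living cells relative to control at 24 hours, combining killing with any lost growth.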